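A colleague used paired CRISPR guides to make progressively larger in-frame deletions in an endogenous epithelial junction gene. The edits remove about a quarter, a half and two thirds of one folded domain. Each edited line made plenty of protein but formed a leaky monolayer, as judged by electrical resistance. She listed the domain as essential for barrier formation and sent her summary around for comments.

The summary needs an allele that removes the entire domain. All the present edits leave a damaged fold that could disable the protein despite good expression, so a bigger deletion might seal the monolayer where smaller ones fail. She should join the flanking linkers in frame at a few alternative positions, then compare resistance in independent clones with parental and null cells. Reproducible recovery above the null would show that some barrier function survives without the domain. Meanwhile, she can claim only that these particular edits disrupt the barrier.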